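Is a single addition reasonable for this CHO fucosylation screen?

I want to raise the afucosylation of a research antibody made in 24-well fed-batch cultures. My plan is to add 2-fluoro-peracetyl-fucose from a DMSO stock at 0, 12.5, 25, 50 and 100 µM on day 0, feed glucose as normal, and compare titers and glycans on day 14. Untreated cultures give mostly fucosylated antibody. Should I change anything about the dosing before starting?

The fluorinated fucose analog you are using is an inhibitor of fucosylation that works at micromolar concentrations. An ordinary bolus on top of your normal feed is appropriate.

Dosing would need more thought if you were supplying a building block, such as plain L-fucose or galactose. Those can look ineffective when spiked over full glucose, yet shift glycans when substituted for a sizable share of each feed. A negative spike should then be retested by substitution. Even there, reports disagree and the roles of ratio, dose and timing are unresolved, so you would check with equal doses and schedules over full glucose.

Your compound is there to block the pathway, so you have no reason to remove glucose. Run the series as planned, with equal DMSO in every well, and follow viability and titer. Subtract high-mannose glycans from total afucosylated glycans before normalizing to the vehicle control. Then choose the lowest concentration that gives the complex afucosylation you need at an acceptable yield, and confirm it at your production scale.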